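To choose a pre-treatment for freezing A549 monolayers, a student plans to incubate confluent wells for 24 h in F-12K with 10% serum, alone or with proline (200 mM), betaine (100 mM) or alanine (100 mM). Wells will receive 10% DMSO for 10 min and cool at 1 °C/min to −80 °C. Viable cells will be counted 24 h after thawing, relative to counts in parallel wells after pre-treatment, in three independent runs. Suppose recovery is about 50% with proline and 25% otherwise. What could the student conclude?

The student could conclude that 200 mM proline is the best of the pre-treatments tested, roughly doubling recovery compared with medium alone, provided the difference holds across the three runs. Betaine and alanine give no apparent benefit at 100 mM.

Adding 200 mM proline raises the medium from roughly 300 to 500 mOsm/kg, so it is reasonable to ask whether damage before freezing distorts the comparison. However, recovery is calculated against parallel wells counted after the same pre-treatment, so any cell loss or slowed growth during that day is already in the denominator. Lingering injury would tend to lower recovery with proline, whereas it rose. To produce a doubling merely by removing fragile cells, proline would have to eliminate about half the monolayer while sparing those destined to survive freezing. That is unlikely for a compatible osmolyte and would be obvious in the pre-freeze counts.

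Counting 24 h after thawing also captures much of the delayed death that an immediate count misses. Proline is therefore the sensible choice for freezing these monolayers.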